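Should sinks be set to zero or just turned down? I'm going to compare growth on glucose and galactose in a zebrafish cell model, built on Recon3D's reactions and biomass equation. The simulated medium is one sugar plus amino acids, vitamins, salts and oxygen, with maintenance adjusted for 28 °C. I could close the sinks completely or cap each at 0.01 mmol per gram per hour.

A small cap still lets matter in from outside the medium. Wherever a required component has no internal route, that trickle becomes its sole supply, and predicted growth can follow the arbitrary cap instead of the nutrients.

For you, the likeliest such component is the acyl part of phospholipids. If it limits growth, both sugars could give the same answer and seem equally good. Closing the sinks would at least reveal the problem, as zero growth.

So close them, and check for a defect known in Recon3D 3.01. There, the generic groups Rtotal, Rtotal2 and Rtotal3 cannot be synthesised, and a triglyceride sink quietly provides them. Your fish version may or may not have been corrected. Temporary demands will tell you whether it makes real acyl-CoAs yet fails to make the generic ones.

If so, add stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA in the cytosol, and make all three Rtotal-CoA forms interconvertible. Equal shares are an assumption, and every donor must be obtainable from your medium. Compare the sugars after confirming that the model grows when fed and creates no ATP or carbon when starved.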